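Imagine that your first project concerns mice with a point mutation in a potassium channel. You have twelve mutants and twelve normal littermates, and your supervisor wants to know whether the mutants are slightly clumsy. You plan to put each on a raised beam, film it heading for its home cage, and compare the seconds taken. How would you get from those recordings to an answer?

Start by watching the animal's body. A mouse can walk on top of a beam, or it can drop onto its belly, grip the sides and haul itself along. In at least one mildly impaired line, that crawl is often about as quick as walking. Your stopwatch gives both the same mark.

So hide the genotypes and call every trial a walk, a crawl or a failure. Work out the fraction of attempts each mouse walks. Do it at 12, 10, 8 and 6 millimetres, because the revealing beam is sometimes an intermediate one and sometimes the thinnest. Keep timing, and count hind foot slips.

Now, laboratories don't all find the same pattern. Some crawling lines are slow as well. Check yours by comparing times on one beam, crawls against walks and mutants against controls.

Does crawling mean clumsiness? Probably, but fear, motivation and body shape may enter into it, so examine weight, strength and gait before saying so. And if your mutants walk less often while keeping normal times, build your main figure around walking success.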